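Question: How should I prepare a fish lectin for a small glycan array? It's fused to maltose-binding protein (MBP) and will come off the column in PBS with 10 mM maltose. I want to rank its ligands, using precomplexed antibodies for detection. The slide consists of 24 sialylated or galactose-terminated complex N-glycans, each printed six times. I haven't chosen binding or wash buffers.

Best answer: Whenever a tag has a binding site of its own, check whether the surface offers it anything better than the competitor in solution. Tighter, densely printed ligands can retain a tag through an apparently saturating block, probably helped by avidity. That is how MBP can give false hits on maltodextrins in 10 mM maltose, and why maltotriose is used on slides that carry them.

This requires a printed ligand for MBP, though. Your 24 complex N-glycans include no α-glucans, so there is nothing for a competitor to outcompete.

Dilute the eluate into ordinary binding buffer at pH 7.4 with 0.1% BSA and any metal ions the lectin needs. Precomplex, incubate, wash twice with 0.01% Tween-20 and once without, then spin dry and scan.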